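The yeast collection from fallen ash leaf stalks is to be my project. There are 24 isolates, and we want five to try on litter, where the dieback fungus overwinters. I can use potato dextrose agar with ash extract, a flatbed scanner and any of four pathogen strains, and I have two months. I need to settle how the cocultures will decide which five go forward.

The scanner makes colony size tempting. But an outline is a history of where something has grown, and it stays on the plate whether or not anything inside is alive. As long as the opponent is present, I also can't see whether growth would restart without it.

For these pairings that is a real gap. Yeasts that kill this fungus inhibit it about as much, on average, as yeasts that don't, maybe because the mycelium lyses only after spreading. Sorting the scans would give me good suppressors and catch killers largely by luck.

So I need two scores, inhibition and recovery on fresh medium. I'll use at least two strains, as lethality to one doesn't promise lethality to the next, with three plates per pairing. Beside the pathogen-only controls goes a non-antagonistic yeast, which could take 15–30% off the diameter just by being there.

I'll scan before the controls touch the rim, then cut matching plugs from every fungal colony, even the big ones, keeping away from the yeast. After roughly a fortnight on new agar, I'll score outgrowth as a percentage of control outgrowth. A zero with yeast growing from the plug gets a query against it. First choice goes to isolates that leave little or no regrowth in one strain and beat the inactive yeast's inhibition in the rest. Nobody has shown me that killers work better outdoors, so the strongest reversible inhibitor gets a place too.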